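"This drug cannot cross skin" is the hasty verdict when hydrogel microneedles deliver nothing from a liquid reservoir. But needles held by a loose weight can lift out, losing the skin moisture they need to swell and carry the drug.

Similarly, a filter freshly coated with charged layers and molybdenum disulfide can shed its coating in water if never dried, probably because contact with the support is poor. In both cases, a hold that suffices for assembly fails in use.

**Exercise**

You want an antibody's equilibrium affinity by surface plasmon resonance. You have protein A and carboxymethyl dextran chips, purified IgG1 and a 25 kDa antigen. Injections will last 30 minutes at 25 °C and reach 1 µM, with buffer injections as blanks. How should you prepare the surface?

**Solution**

The immobilised layer must stay attached under a new solution, or the readings will describe a dwindling surface. Captured antibody is vulnerable like the needles or coating, and its departure would cancel part of the antigen signal. Depressed plateaus would distort the affinity.

Biolayer interferometry adds a fact that neither analogy predicts: some antibodies leave protein A faster when bound to antigen. Buffer blanks miss that loss, however stable they look. Suspect the same on a chip.

Couple the antibody covalently to the dextran chip through its amines, and confirm that it still binds. If you prefer capture, first extend exposure to 1 µM antigen well beyond the plateau, with buffer and unrelated protein as controls. A faster decline with antigen alone would indicate release. Trust the capture plateaus only if curve shapes and constants agree between chips.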